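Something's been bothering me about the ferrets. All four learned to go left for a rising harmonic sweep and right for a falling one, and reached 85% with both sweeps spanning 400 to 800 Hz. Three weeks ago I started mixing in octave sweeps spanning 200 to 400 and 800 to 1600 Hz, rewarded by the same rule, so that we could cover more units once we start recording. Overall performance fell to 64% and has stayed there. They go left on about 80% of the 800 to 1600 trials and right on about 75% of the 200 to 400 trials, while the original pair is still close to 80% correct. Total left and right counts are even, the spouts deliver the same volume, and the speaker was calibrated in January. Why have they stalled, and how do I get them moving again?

They have probably learned the final frequency: ending at 800 Hz means left, and ending at 400 means right. Both high sweeps end at 800 or above and both low sweeps at 400 or below, which predicts your biases. That rule still earns rewards on about two thirds of trials in an even mix, so there is little pressure to change.

Split the new trials by direction, expecting errors mainly on high falls and low rises. Then add steady 400 and 800 Hz probes on 10% of trials, rewarding either choice. Left for 800 and right for 400 would support the endpoint explanation.

To retrain, drop the fixed pairs and draw centre frequency afresh on each trial, initially within three semitones of 566 Hz. Widen the range whenever they exceed 75% for two sessions. With octave sweeps, endpoints only overlap once you rove beyond six semitones either way, so expect a dip there and continue towards twelve. Oversample high falls and low rises, repeat errors after a short timeout, and rove level by about 5 dB. Judge progress on those difficult trials, excluding repeats.

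If nothing shifts within two weeks, concentrate on pairs sharing an endpoint, such as 400 to 800 versus 1600 to 800. Use several endpoints so that starting pitch cannot become the next shortcut, and check transfer to untrained ranges before recording.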